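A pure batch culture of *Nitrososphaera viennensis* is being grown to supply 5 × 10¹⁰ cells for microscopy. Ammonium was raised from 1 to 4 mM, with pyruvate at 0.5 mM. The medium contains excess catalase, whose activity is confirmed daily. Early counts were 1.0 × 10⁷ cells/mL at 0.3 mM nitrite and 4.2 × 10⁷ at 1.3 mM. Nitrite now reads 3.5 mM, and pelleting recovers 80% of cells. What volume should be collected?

The standard calculation converts nitrite to cells with a constant yield, and its weakness is that oxidation can continue after growth stops. Deriving it shows whether that matters here.

1. Each mole of ammonia oxidized gives about one mole of nitrite and a fixed amount of energy. If a steady share of that energy goes into growth, density X and nitrite N obey dX = Y dN, where Y is the yield.

2. Integrating from a counted sample gives X = X₁ + Y(N − N₁), provided that Y stays constant.

3. Ask what could change Y. The cells generate peroxide as they work. When pyruvate is their only protection, it is progressively consumed, and running short can drive Y toward zero while N still increases. Such cultures need pyruvate at no less than half the cumulative ammonium, as a working rule. That would mean 2 mM here.

4. This medium, however, contains excess active catalase. The enzyme decomposes peroxide without needing pyruvate, so protection does not run out as more ammonia is oxidized. There is no reason to add pyruvate or to cap the estimate at a plateau. The ordinary calculation applies.

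5. Obtain the yield from the early samples: Y = (4.2 − 1.0) × 10⁷ ÷ (1.3 − 0.3) = 3.2 × 10⁷ cells/mL per mM. This lies within the usual batch range of 3–3.5 × 10⁷.

6. Project to the present reading: X = 4.2 × 10⁷ + 3.2 × 10⁷ × (3.5 − 1.3) ≈ 1.12 × 10⁸ cells/mL.

7. Recovered cells equal volume times density times recovery, so V = 5 × 10¹⁰ ÷ (1.12 × 10⁸ × 0.8) ≈ 560 mL.

Collect about 560 mL. A routine count of the resuspended pellet will confirm the number delivered.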